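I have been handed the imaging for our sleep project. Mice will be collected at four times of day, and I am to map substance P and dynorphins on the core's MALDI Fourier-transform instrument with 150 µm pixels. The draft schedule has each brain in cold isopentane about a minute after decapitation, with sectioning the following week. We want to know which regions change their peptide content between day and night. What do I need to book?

If I simply ran this schedule, I could mistake differences in breakdown for a daily rhythm. Peptidases work until the tissue freezes and probably restart at thaw-mounting. No amount of resolving power recovers a cleaved peptide.

So I need to book a conductive heat stabilizer and have it at 95 °C before every collection. Each whole, unfrozen brain goes into the holder, which I evacuate for contact. I will start the structure-preserving program for fresh tissue within a minute of decapitation, with the same delay on day and night shifts. The cycle must finish so that the core is heated. Only then do I freeze the brain and store it at −80 °C.

I expect severalfold more signal for many intact peptides. Slight flattening and small voids should be tolerable at my pixel size.

The size of the gain is uncertain for our setup, so I will pilot both preparations and calculate substance P(1–9) divided by intact substance P in each region. I want parents rising while fragments fall, since both rising could just mean better sensitivity.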